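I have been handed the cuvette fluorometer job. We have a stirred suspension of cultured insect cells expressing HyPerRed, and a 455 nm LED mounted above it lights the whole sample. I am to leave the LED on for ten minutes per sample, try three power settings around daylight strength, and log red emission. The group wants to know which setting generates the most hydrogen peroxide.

My first thought was to pick the highest trace, but the LED will also bleach the sensor. I should expect perhaps two level minutes, then a slide that steepens with power, even as peroxide climbs. That timing is borrowed from yeast, so I will check it here.

I need matching suspensions expressing C199S, which ignores peroxide, run at all three settings. I will scale each recording to its pre-light value, then divide sensor by average control, time point by time point, within each setting. My signal is how much less the sensor fades, so I will rank those ratios.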